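Does water that never reaches the bladder stay in the body? Exercise scientists assume so when they subtract urine from fluid drunk. After a rich milk drink, however, unabsorbed carbohydrate can carry water out through the bowel, and retention is overstated. Any balance sheet that omits a route credits its traffic to another.

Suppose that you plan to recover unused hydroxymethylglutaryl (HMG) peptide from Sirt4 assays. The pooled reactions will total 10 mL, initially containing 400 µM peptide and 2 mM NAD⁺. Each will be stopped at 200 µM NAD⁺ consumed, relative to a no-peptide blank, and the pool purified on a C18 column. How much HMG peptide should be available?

Answering 2 µmol books all missing NAD⁺ to deacylation, as the drink score books all missing water to retention. The omitted route is hydrolysis. Ignoring it exaggerates product and understates leftover substrate, so you could even assign the column peaks wrongly.

HMG peptide makes Sirt4 hydrolyse NAD⁺ while itself staying modified, and the blank lacks this trigger. Only about 40% of turnover yields product. Provisionally, expect 0.8 µmol of product and 3.2 µmol of HMG peptide before purification losses. The fraction is thinly documented and may vary with sequence, so establish yours:

1. Quench aliquots from the start and end of one reaction with an equal volume of 0.5% trifluoroacetic acid.
2. Quantify both peptide forms by HPLC against standards.
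3. Divide product by blank-corrected NAD⁺ consumption over that interval to obtain f.
4. Run an acetyl peptide control, which should give f near 1. If it falls short, examine calibration and recovery.
5. Calculate the remaining HMG peptide as the starting amount minus f times the NAD⁺ consumed.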